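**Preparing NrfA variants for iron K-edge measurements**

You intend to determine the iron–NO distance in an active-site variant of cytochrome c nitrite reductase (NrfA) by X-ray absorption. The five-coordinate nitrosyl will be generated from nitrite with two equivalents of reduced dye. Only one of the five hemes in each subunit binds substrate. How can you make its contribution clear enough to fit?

**Likely difficulty.** Freezing after 30 minutes of reduction can leave many active sites without NO. For one variant at least, that procedure captures half or less of the attainable nitrosyl. X-ray absorption averages over all the iron, so only about one iron in ten, or fewer, would then have the bond you want.

**Remedy.** Supply an NO donor and wait another hour. In that variant, this raises the nitrosyl EPR signal two- to threefold and approximately fills the sites.

1. Incubate 60 µM enzyme, 2 mM nitrite and 120 µM reduced indigo tetrasulfonate anaerobically at pH 7 for 30 minutes.
2. Add 30 equivalents of DEANO (1.8 mM).
3. Leave for 60 minutes, then freeze.

**Verification.** Estimate occupancy from the double integral of a nonsaturated 100 K EPR spectrum, using 100 and 200 µM Cu-EDTA standards. If the beamline needs more concentrated protein, repeat this check on an aliquot of the final material. Send the donor-treated batch once it shows close to one nitrosyl per active site.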